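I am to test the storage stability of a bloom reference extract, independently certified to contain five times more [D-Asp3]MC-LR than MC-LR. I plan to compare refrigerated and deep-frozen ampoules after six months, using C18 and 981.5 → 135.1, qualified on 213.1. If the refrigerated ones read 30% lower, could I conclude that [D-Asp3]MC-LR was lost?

I would be trusting one peak in a natural mixture, where similar things can pass as one. Two phages of like shape and density can pass as a pure stock in that way.

Here the candidates are isomers lacking an Adda backbone methyl, which accompany MC-LR and can share my analyte's retention and fragments. To inflate the reading appreciably, they must be substantial relative to the analyte, as when it is a few percent of MC-LR. Mine is the dominant compound, so minor companions of MC-LR could hardly account for a 30% fall.

I will keep the usual transitions, run both sets together, and report a reproducible drop as loss of [D-Asp3]MC-LR.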